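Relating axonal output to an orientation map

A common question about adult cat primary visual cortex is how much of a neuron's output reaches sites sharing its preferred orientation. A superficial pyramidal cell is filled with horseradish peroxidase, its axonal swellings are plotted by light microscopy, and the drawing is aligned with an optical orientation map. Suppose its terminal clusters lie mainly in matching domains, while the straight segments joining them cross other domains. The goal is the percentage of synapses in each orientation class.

Simply sorting the swellings by orientation would exaggerate output to nonmatching domains. Almost every swelling in a cluster is synaptic, whereas about half of those on linking segments contain mitochondria but no vesicles and make no synapse. Any domain reached mainly by links is therefore credited with too much input. The conversion must come before the percentages.

1. Partition the axon by shape, without consulting the map. Branched regions rich in boutons are clusters, and straight, sparsely beaded stretches are links.

2. Within each orientation class, count cluster swellings, C, and linking swellings, L. Note their sizes and the threshold for inclusion, since many linking swellings are tiny and the conversion probably depends on which are accepted.

3. Estimate the synapses in each class as S = C + 0.55L, then divide by the sum of S over all classes. This is the decisive step. Apply it whether or not the links appear myelinated, because the deficit is not known to be restricted to myelinated stretches.

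4. Repeat the calculation with 0.4 and 0.7 in place of 0.55. Counts in classes dominated by clusters will barely move. The factor has a narrow evidential base, so even this range may understate the uncertainty.

5. Where possible, calibrate it. Choose swellings under the light microscope from both compartments of several cells, spanning all counted sizes. Follow each completely through serial electron micrographs, seeking vesicles and a postsynaptic density. Retain the negatives in the denominator, and compare cells before pooling them.

6. Interpret the result as a change in number only. Linking synapses resemble cluster synapses in postsynaptic density area, and about four-fifths contact spiny neurons, as on the axon overall. Their physiological strength is not established.

Other species, ages, cell types and labels require fresh factors, particularly if boutons often make several synapses. Counts already limited to verified synaptic boutons need no such reduction.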